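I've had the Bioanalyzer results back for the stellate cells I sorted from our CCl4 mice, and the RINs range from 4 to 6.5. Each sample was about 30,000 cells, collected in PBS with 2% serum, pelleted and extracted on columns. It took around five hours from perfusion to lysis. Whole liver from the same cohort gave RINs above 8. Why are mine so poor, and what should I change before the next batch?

Most likely the RNA is degrading as cells get damaged during those five hours and the final spin, with serum adding RNases. Good whole liver RNA points to the isolation.

Next time, gate out dead cells and sort through a 100 µm nozzle straight into 750 µl TRIzol LS. Top up the sorted volume to 250 µl with RNase-free water, vortex and freeze. Extract with a micro column and DNase. Keep cells cold after digestion, replace serum with RNase-free BSA, and stagger mice to aim for three hours.

Check your traces too, since RINs are unreliable at low concentrations and these samples need a Pico chip.

Lyse one aliquot before sorting. If that is already degraded, shorten the digestion or reduce any pronase. Your existing samples may still suit random-primed, rRNA-depleted libraries.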